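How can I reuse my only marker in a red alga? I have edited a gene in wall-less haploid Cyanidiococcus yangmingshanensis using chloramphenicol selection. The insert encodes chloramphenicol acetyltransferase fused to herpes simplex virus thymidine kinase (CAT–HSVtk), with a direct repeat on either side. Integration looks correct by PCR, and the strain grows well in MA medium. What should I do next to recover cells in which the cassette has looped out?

**Best answer:** Most people would reach for ganciclovir, the customary partner of HSVtk. It works in *Galdieria*, but it only slightly inhibits CAT–HSVtk *Cyanidiococcus*, so cells that keep the cassette go on dividing and can swamp your rare recombinants. The reason for the difference is unknown.

Use 5-fluoro-2′-deoxyuridine (5-FdU, or floxuridine). HSVtk turns it into 5-FdUMP, which kills by blocking thymidylate synthase.

Move your cells into MA containing 10 µg/mL 5-FdU and no chloramphenicol. Run your strain and wild type, each with and without drug. These conditions rest on one haploid background, so include twofold steps above and below that dose.

On day 7, most treated cells of your strain should be dead while wild type survives. Keep the dead-looking flask, because recombinants should grow out around day 21.

Then isolate clones and test them by PCR with flanking and cassette-specific primers. Also confirm that they are sensitive to chloramphenicol again, since a mutation in HSVtk can let a cell survive with its cassette still in place.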